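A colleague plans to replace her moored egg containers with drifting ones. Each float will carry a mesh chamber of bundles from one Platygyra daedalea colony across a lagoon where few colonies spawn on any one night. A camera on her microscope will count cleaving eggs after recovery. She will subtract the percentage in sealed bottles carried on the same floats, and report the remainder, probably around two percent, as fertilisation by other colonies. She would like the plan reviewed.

Add parentage testing of the larvae, because no camera can tell whose sperm made an embryo. Bundles of this species can self-fertilise in mesh containers while sealed controls show nothing, and putting the mesh on a float gives no reason to trust the bottles more. Her whole two percent could be selfing. Why sealed controls miss it is unsettled.

I would revise the plan as follows.

1. Keep each donor's eggs apart, and take tissue from all donors and the gravid colonies near the drift path. A sealed control for each donor may also help.
2. Photograph chamber and control samples three and six hours after spawning. In concentrated self sperm, selfing can be barely visible at the first count. Bottles may stay blank even at the second.
3. Pick out embryos at about four cells, including latecomers, and rear them for at least 36 hours.
4. Genotype larvae and adults. About 650 filtered SNPs are enough.
5. Assign fathers in CERVUS at 95% confidence and in COLONY, with selfing allowed and each mother among the candidates. Larvae with only maternal alleles and reduced heterozygosity do not count as outcrossed, whether they arose by selfing or by sperm-triggered parthenogenesis.
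6. Multiply total fertilisation by the outcrossed fraction of genotyped larvae. Give the numbers of larvae and mothers, since the fraction describes only survivors that sequenced successfully.

Before dropping genotypes in a season with higher fertilisation, she should hold each donor's spare bundles in mesh in a separate tub of sperm-free seawater, confirm viability with a deliberate cross, and score about 500 eggs per donor at six hours. Embryos in isolation, or a failed cross, call for genotyping. If only the cross develops, selfing is unlikely to explain rates well above a few percent.

At her expected rate, she should genotype regardless. Failing that, she should present total fertilisation as an upper bound on outcrossing and say that it could all be selfing.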